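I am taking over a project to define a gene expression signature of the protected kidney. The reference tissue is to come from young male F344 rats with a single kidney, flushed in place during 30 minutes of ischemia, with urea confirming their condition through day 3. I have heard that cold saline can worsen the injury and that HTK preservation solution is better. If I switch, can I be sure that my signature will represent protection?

No, I can't. Cold saline flushing does cause worse, longer-lasting injury than clamping alone, perhaps partly because of the extra vessel surgery. HTK at 4 °C causes less injury than saline, judging by urea over the first three days, but it may not beat leaving the kidney unflushed. My signature could still describe damage. Results also differ between labs, so I must check ours against rats given identical incision and repair without a flush. I'll switch to cold HTK, and call the signature protective only if those kidneys outperform that control.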